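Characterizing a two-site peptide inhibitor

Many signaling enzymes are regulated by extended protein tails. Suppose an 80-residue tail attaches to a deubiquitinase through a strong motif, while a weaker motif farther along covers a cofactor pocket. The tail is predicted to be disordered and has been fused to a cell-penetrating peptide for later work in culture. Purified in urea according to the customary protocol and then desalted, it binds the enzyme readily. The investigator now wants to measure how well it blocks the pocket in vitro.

Two choices matter most: purifying the tail natively and measuring the pocket itself. A fragment without a domain may still contain local structure that presents its motifs together, and desalting may not restore it. Because the anchor survives, overall affinity can slip only modestly while pocket competition weakens by an order of magnitude or more. Any refolding by cellular chaperones would need testing and cannot rescue a cell-free assay.

**Preparation.** Lyse cold with lysozyme, and keep the protein away from urea, guanidine and heat thereafter. For nickel resin, start with 50 mM phosphate (pH 8) and 300 mM NaCl, adding 10, 20 and 250 mM imidazole to the lysis, wash and elution buffers respectively. Make two controls by the same route, one without the weak motif and one with a disabled anchor.

**Measurement.** Obtain overall affinity by an equilibrium method with no washes, as washing magnifies differences in off-rate. Separately, follow displacement of a pocket-specific probe by fluorescence polarization. Measure the probe's Kd with every enzyme batch. A Kd of about 10 µM suits 1 µM probe and 4 µM enzyme.

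**Calculation.** Titrate the tail and fit its competition constant, Kc, using these relations:

R = Kd × B/(L − B)

X = P − B − R

Kc = R × (C − X)/X

Here P, L and C are total enzyme, probe and tail, B is bound probe, R is free enzyme and X is bound tail.

**Interpretation.** Cooperating motifs give a Kc near the overall dissociation constant and clearly tighter binding than the deletion control. Poor cooperation leaves Kc much higher and affinity close to that control's. A shortage of active protein shifts all measurements alike.

**Validation.** Where denaturation is unavoidable, compare the product with a small native batch by competition, and verify intact mass to exclude loss of a terminal motif. The supporting evidence is narrow and the proposed structure has not been observed directly, so the effect's size must be established for each protein pair.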